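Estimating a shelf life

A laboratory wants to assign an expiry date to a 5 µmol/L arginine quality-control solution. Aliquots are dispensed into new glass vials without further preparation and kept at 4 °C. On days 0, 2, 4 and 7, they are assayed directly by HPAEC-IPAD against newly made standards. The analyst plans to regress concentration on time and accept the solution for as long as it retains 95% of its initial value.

The regression measures stability only if the container contributes no changing signal. Here that assumption is unsafe. Arginine leaves the column very early, together with a substance that probably comes from unwashed glass. This adds the equivalent of somewhat under 1 µmol/L initially and perhaps 2 to 3 µmol/L within a week. The permitted loss is only 0.25 µmol/L, so a deteriorating solution could easily pass. Newly made standards offer no protection, as they lack the accumulated material.

Pair every time point with pure water stored equally long in vials from the same lot. Convert its peak to apparent arginine, b(t), and plot this beside the control readings. These blanks are essential because the typical sizes are poorly established. A rising b(t) shows that the container is adding signal, and adsorption or degradation cannot be judged from the raw trend.

If b(t) is appreciable beside the permitted loss, repeat the series in polypropylene with its own stored blanks. Derive the expiry date from that series, and specify the container on the label.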